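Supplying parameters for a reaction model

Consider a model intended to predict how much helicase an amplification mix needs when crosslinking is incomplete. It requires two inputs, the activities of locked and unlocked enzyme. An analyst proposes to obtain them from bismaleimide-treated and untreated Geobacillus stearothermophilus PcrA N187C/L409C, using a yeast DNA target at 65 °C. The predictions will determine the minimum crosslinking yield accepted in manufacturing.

The specification depends on whether the second input really describes unlocked enzyme. In this mutant, the neighboring cysteines join spontaneously, and the resulting disulfide holds the active conformation. Untreated protein should therefore be presumed at least partly locked. Entering its activity as the unlocked value overstates what unlocked molecules contribute and can make the specification too lenient.

Routine reducing conditions do not solve this. Amplification proceeds in 10 mM dithiothreitol (DTT), and at this temperature it is inhibited only above about 50 mM. Bismaleimide-crosslinked enzyme is largely spared, which makes it a useful reference.

To prepare that reference, reduce part of a batch, remove the reductant and immediately add bismaleimide. Assay it beside the untreated remainder, at matched limiting concentrations, in 0, 10, 50 and 100 mM fresh DTT. Maintain DTT throughout, as the bond can form again. If the curves never separate, a single-cysteine variant is worth trying as the baseline.

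Take both model inputs from the dose that depresses untreated activity most while sparing the reference, and only then set the manufacturing limit.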